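It is easy to assume that streptomycin, which blocks protein synthesis in chloroplasts, must spare a pigment-converting enzyme made outside them. Yet conversion slows in treated leaves, possibly because the enzyme responds to stalled photosynthetic repair. Fluorescence may give no warning.

Bafilomycin, used to stop lysosomal digestion, can similarly mislead by leaving proteins in the Golgi, probably because it disrupts acidification there as well. In each case, the disturbance spreads past the intended target into the process being measured.

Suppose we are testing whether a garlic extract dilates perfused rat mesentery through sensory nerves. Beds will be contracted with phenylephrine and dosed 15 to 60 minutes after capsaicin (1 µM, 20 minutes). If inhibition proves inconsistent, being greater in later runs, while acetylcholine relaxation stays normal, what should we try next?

Inhibition that deepens after a treatment ends may reflect a downstream effect, whose consequences are then charged to the original target. Here the endothelium, like the pigment enzyme, responds indirectly. Standardizing on late runs could give consistent but exaggerated neural contributions.

Capsaicin releases CGRP, which reduces stimulated nitric oxide (NO) production by 15 minutes and nearly abolishes it by 60. Prostanoids keep acetylcholine relaxation normal. Longer washout is no assured cure, because NO synthase expression falls by three hours.

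Instead, test 100 nM acetylcholine at both times in companion beds, with 10 µM indomethacin and 70 mM KCl to isolate NO. Then bypass capsaicin altogether, testing the extract with and without the antagonist CGRP(8–37) at 300 nM.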